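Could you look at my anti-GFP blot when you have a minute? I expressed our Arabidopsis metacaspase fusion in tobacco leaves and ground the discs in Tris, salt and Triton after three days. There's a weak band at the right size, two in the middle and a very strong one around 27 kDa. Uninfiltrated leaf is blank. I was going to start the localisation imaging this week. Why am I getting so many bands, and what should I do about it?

Most likely the fusion is being cleaved, and the strong 27 kDa band is free GFP, which resists proteolysis and accumulates. The middle bands are probably GFP attached to pieces of the metacaspase. Many metacaspases process themselves, so those may be normal maturation products. The blank uninfiltrated leaf argues against antibody background.

What matters for imaging is whether this happens in the leaf or in the tube. My first suspect is the extraction, since your buffer as described has no inhibitors, and grinding releases vacuolar proteases and calcium, which activates most metacaspases. Freeze fresh discs in liquid nitrogen, grind them frozen, and put half the powder straight into hot 2x SDS sample buffer for five minutes at 95 °C. Extract the other half as before and run them side by side, with free GFP if you have it.

If the hot sample is mostly full length, go ahead with imaging. For future native extracts, work quickly on ice with a plant protease inhibitor cocktail and 5 mM EGTA.

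If the fragments persist, cleavage is probably happening in the cells. To test for self-processing, change the catalytic cysteine to alanine and run it beside the wild type to see whether the full-length band recovers. The mutant can still be cut by other enzymes, so partial recovery suggests both kinds of cleavage. If the pattern is unchanged, host proteases are probably clipping the linker or the metacaspase itself. Harvest at two days, lower the Agrobacterium OD600 to about 0.1 to 0.2, and then try a different linker or GFP at the other end, bearing in mind that an N-terminal tag can leave with a prodomain or mask a targeting signal.

You can take a first look this week, but include a free GFP control and hold off on conclusions until you have that blot. Free GFP fills the cytoplasm and nucleus, which could easily pass for your protein's localisation. If you end up imaging the mutant, show the wild type alongside, since processing may change where it goes.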